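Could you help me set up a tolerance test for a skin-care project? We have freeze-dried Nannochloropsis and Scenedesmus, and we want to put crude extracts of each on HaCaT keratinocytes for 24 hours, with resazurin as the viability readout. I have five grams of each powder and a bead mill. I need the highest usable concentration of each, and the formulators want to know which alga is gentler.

Most people would mill the powder straight into medium and dilute until the keratinocytes survive. But dried algae carry growth-medium residues, even freshwater species, and once these dissolve in the lysate, spinning or filtering will not remove them. Washable material can lower the tolerated dose severalfold or by orders of magnitude, differently for each powder, so wash both before milling.

Gently suspend each at 10% w/v in isotonic culture medium, pellet at the lowest effective speed and save the supernatant. Repeat once. Restore the starting volume, mill at 4°C, confirm breakage microscopically and clear at 200 × g for 10 minutes.

Titrate beside unwashed extracts in tenfold steps from 1% to 0.0001% of starting powder for the full 24 hours. Refine near the limit, then confirm viability at half the washed limit.

Salts are only the suspected cause, so test the washes at matching doses, and compare their protein and pigment with the extracts to detect leakage. If your product will contain whole powder, both fractions matter.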